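To gauge how vigorously neutrophils respond, immunologists stimulate blood chemically and record the light from the oxidative burst. Several mammals peak within fifteen minutes, but horse blood takes nearly an hour, for reasons unknown. A borrowed half-hour window ends on the rise and underestimates the output.

Electrophysiologists meet this when testing whether synapses can be weakened in rat brain slices. The ability emerges over hours after cutting, and later in old tissue, so an early age deficit largely vanishes with waiting. In each field, a cutoff fitted to the quick makes the slow look weak.

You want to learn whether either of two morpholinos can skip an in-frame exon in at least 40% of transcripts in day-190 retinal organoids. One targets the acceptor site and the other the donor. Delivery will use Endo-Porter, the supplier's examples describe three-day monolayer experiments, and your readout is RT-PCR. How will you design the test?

A pass mark needs a deadline, and the only one on offer comes from faster cells. Using it would fail candidates that are still on their way.

- Monolayers match the other mammals and the younger slices.
- Organoids match the horses and the old slices.
- Day three matches the half-hour recording and the early test.

Both oligos could therefore be wrongly rejected. In mature retinal organoids, skipping can mount for weeks. Sparse evidence puts it near a third at week four after one 10 µM dose, and above half with weekly dosing, so repetition could decide whether you pass.

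Test each oligo at 10 µM, once and weekly, against age-matched control oligos. Judge no earlier than week four, and extend sampling if a near miss is still rising. Try further doses before stronger ones, because toxicity grows from 25 µM.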